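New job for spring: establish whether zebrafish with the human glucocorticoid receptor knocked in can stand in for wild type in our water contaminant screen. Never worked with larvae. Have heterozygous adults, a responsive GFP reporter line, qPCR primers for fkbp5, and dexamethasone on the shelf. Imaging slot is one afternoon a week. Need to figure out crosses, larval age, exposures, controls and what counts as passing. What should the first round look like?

Start with dexamethasone and cortisol dose responses comparing homozygous knock-ins with wild-type siblings. Cortisol is the fish's own ligand, and a receptor can respond poorly to it while matching on a potent synthetic. First confirm that the insertion disables zebrafish nr3c1, or the native receptor could mask a failure.

1. Cross heterozygotes to the reporter now, since offspring take about three months to breed. Meanwhile, incross heterozygotes for a qPCR pilot, using three- to fivefold steps to find the lowest cortisol concentration that reliably works in wild types.
2. Cross reporter-positive heterozygotes to reporter-negative heterozygotes, keeping GFP dosage equal. Raise embryos in E3 at 28.5°C.
3. Expose for 24 hours from 4 days postfertilization, one larva per well, so Thursday spawning gives Tuesday imaging. Check approvals, which often apply from day 5.
4. Use vehicle and 0.01, 0.1, 1, 10 and 50 µM dexamethasone, plus cortisol at that lowest concentration and five times higher, all in 0.1% DMSO. Add a mifepristone cotreatment, piloting around 1 µM, to check receptor dependence.
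5. Allow 48 reporter-positive larvae per condition for about 12 of each homozygote, splitting across weeks as needed. Image in tricaine at fixed settings, then genotype.
6. Measure fkbp5 in separate genotyped larvae, and repeat across three clutches.

Set passing criteria beforehand. I'd want normal survival and morphology, comparable baseline, EC50 within threefold and maximum induction within 30% of wild type, judged with confidence intervals. Require a comparable response to low cortisol too, since high doses can hide reduced sensitivity. Then test relevant contaminants and spiked water samples, because matching on these steroids doesn't establish matching selectivity.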